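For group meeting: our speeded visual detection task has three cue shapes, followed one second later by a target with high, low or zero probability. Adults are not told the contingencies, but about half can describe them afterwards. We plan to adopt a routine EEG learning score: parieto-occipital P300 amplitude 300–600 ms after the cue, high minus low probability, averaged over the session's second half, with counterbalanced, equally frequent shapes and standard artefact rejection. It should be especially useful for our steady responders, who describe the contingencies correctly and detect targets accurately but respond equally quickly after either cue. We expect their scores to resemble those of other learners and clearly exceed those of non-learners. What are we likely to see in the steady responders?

I first want to know whether the score could mislead for mechanical reasons. The shapes are counterbalanced and equally frequent, which deals with appearance and rarity. The window closes 400 ms before the target, so target and response potentials cannot enter it. Late learning could dilute a second-half average, but that applies to other learners too.

What makes the P300 differ between cues, then? It largely follows the significance a person gives each cue at that moment. Describing the contingencies afterwards shows that the knowledge is available, but the score needs the high and low cues to be treated differently on each trial. Results differ between labs, though, on whether this P300 difference depends on using the cue.

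The steady responders are selected for showing no sign of that. One second is ample for preparation, and in a speeded task I would expect unequal preparation to be worth tens of milliseconds. Why might someone know the odds and gain nothing? Getting ready is cheap, and both cues mean that a target may come. A sensible participant could prepare fully after either and relax only after the zero cue. Readiness would already be saturated at the low probability, both cues could evoke a substantial P300, and the subtraction would cancel it. Someone who ignores the cues and simply waits for the target would also score near zero.

Could they instead anticipate differently while their reaction times sit at a floor? That is possible, as is a small benefit lost in noise, and such people could have normal scores. But I have nothing saying that they are unusually fast, and accurate detection fits every one of these accounts. I can't count on hidden anticipation across the group.

I therefore expect their scores to be smaller than those of other learners, probably near zero and overlapping with non-learners, despite their having learned. I would read the score as differential cue use and would not classify these participants as non-learners from it. My one addition would be to compare each cue with the zero cue already recorded, where two similarly raised responses would suggest that they prepare for any possible target.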